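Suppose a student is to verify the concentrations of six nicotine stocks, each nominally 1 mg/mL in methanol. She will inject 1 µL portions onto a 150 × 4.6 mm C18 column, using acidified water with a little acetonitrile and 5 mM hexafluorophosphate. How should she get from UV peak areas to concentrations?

Area is proportional to injected mass, so at equal volumes, stock concentration = standard concentration × stock area / standard area. This requires peaks that integrate consistently.

The column holds roughly 1.5 mL of liquid, making her injection under 0.1% of that. The methanol therefore looks negligible, yet at this salt level her injection gives distorted peaks that vary between runs, undermining the ratio.

Using 20 mM salt, injecting 0.5 µL or dissolving in mobile phase each prevents this. Since her stocks are already methanolic, she should inject 0.5 µL throughout, confirm that overlaid repeats match in shape, and then apply the formula.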